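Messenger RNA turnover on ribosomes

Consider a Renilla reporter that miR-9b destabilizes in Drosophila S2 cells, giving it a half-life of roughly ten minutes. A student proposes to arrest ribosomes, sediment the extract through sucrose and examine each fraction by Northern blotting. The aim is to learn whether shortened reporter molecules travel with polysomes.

Ribosome arrest alone leaves such fragments faint enough to overlook, whereas a short transcription block beforehand makes them prominent. A serviceable starting schedule is actinomycin D (5 µg/mL) for one half-life, then emetine (100 µg/mL) for ten minutes. Hybridize separately to each end of the coding region, since molecules lacking the 5′ end register only with the 3′ probe. A mutant-site reporter should give far fewer fragments. The proportion arising during emetine treatment remains uncertain, so describe the bands as those recovered after both drugs.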